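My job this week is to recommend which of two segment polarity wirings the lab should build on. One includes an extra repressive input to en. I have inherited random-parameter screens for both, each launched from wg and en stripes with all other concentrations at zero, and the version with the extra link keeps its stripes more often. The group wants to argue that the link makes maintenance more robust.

I cannot rank them yet. Embryos already express ci and ptc by then, so the extra link might merely cover for CN that these runs initially lack. That start-up gap can cut success severalfold, and unequally between wirings. For every parameter set in each wiring, I will root-find the one-cell steady state of ci, CI, CN, ptc and PTC without EN or HH. Those values go into every cell outside the en stripe. Then I will rerun, show both starts, and see whether the advantage survives.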